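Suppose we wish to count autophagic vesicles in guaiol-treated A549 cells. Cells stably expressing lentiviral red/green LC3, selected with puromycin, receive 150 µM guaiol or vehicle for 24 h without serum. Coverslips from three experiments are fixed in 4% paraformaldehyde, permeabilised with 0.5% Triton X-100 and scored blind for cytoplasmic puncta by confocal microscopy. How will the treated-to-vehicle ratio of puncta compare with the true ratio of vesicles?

The ratio is preserved if both groups have the same fraction of their vesicles counted. False dots behave differently, because even an equal background does not cancel. For illustration, true counts of 30 and 10 per cell become 32 and 12 with two false dots each, reducing a ratio of 3 to about 2.7.

Tagged LC3 could supply such dots by aggregating, and guaiol stress could add more in the treated group alone. To change the conclusion, however, aggregates would have to make up a substantial share of the puncta. They are chiefly a problem of heavy transient overexpression and are usually scarce in stable lentiviral lines. Serum withdrawal should also give the vehicle cells enough real vesicles to outweigh a small background. Triton is applied after the protein has been crosslinked, so it is unlikely to create many dots.

The groups may also differ in how easily vesicles are resolved. If guaiol crowds them together or rounds the cells, neighbours will merge and the treated count will fall short. This becomes serious only when puncta overlap extensively, which would be evident in confocal stacks.

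The measured ratio should therefore approximate the true ratio of LC3-bearing vesicles, perhaps slightly compressed towards one. Counting all red puncta through the whole cell, whether or not they are also green, includes both autophagosomes and autolysosomes. The result describes vesicle abundance, which can rise through either faster formation or slower clearance.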